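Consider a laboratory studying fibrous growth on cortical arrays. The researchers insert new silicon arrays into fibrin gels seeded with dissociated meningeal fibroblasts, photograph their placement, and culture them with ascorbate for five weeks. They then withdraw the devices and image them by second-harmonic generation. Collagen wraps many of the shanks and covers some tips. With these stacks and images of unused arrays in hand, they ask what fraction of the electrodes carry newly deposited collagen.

These images arise because ordered collagen fibrils convert some of the laser light into light at half its wavelength. The signal carries no date, so old and new fibrils can look alike.

For an array taken from a brain, that matters. Existing pia can leave with the device and drape over its tips, and we would compare its vessels with a photograph of the original cortex before speaking of scar. But recall what these arrays went into. The gels were made from fibrin and dissociated cells, and held no pial membrane. The fibrillar collagen was produced in culture, and the straightforward reading is correct.

We therefore proceed with ordinary scoring. Keep the imaging settings constant, and use the unused arrays to set a threshold above the device's own signal. Inspect the base, shank, and tip of every electrode in side view. Divide the number of collagen-positive electrodes by the number examined, and summarize across independent gels. That gives the fraction carrying new collagen after withdrawal, which is what the researchers asked for.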